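To show that a membrane patch contains working TMEM16A channels, physiologists open them with calcium. I read that binding-site mutants may ignore both calcium and chemically similar strontium, and so seem absent. Cadmium, a poor activator of normal channels, still opens them, possibly because it needs fewer binding contacts.

My other reading concerned assigning freshwater bacteria to genera. Different tree-building methods can all support the wrong genus because they inherit one faulty sequence alignment. Only going back to the alignment exposes it. In both cases, the second opinion has the first one's weakness.

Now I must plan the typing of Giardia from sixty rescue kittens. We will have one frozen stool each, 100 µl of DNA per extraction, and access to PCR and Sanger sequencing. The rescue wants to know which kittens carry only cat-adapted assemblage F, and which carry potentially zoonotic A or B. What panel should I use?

My instinct is to take the two highest-yielding assays, 18S and β-giardin, and trust their agreement. But they could be my calcium and strontium, failing together. Both often miss B, probably by preferentially amplifying something else in a mixture, so I would clear kittens wrongly. Resequencing those products would be like drawing more trees from one alignment, except that the F would be correct, merely incomplete.

Glutamate dehydrogenase (GDH) is my nearest thing to cadmium. It often fails to amplify, yet on limited evidence finds B that the others miss. Being another PCR, it needs checking on known mixtures.

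I'll screen with an 18S fragment covering the 5′ positions that distinguish F, then run both other loci on every positive. Reliable A or B anywhere means "yes". Clean F twice with a failed GDH means "undetermined". I'll write "none detected" only after assays able to reveal both A and B have succeeded.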